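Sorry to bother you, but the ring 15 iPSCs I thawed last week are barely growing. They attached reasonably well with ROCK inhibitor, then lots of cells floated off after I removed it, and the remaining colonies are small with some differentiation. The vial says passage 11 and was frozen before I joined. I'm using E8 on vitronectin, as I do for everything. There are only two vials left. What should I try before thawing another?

It's no bother, and these may well recover. My best bet is that sparse, thaw-stressed colonies were too small to cope when the ROCK inhibitor came off. They may also have been frozen from mTeSR on Matrigel or from feeders, so check the records and return to those conditions if you can.

Keep feeding daily with fresh E8 warmed only to room temperature, as FGF2 decays at 37°C. Photograph a few marked colonies over three days. If they are expanding, let them grow. If they stall, scrape away the differentiated areas, lift the good colonies as clumps with 0.5 mM EDTA, and pool them into one smaller well on Matrigel or laminin-521. Use 10 µM Y-27632 for 24 hours, then 5 µM for another day. Test the spent medium for mycoplasma too.

Ring 15 lines may also be inherently slow, particularly if the deletion includes IGF1R. Once yours recovers, freeze several vials and karyotype it, since faster-growing cells may have lost the ring. Add a SNP array at the passage you use for experiments, as a ring that looks intact can still have lost or gained segments.

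If there is no progress after another week, ask whether anyone holds more stock, then thaw one vial into the original conditions. Use half your previous plating area, pipette minimally, and use CEPT or CloneR2 in place of Y-27632 if available. Keep the current plate going alongside it.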